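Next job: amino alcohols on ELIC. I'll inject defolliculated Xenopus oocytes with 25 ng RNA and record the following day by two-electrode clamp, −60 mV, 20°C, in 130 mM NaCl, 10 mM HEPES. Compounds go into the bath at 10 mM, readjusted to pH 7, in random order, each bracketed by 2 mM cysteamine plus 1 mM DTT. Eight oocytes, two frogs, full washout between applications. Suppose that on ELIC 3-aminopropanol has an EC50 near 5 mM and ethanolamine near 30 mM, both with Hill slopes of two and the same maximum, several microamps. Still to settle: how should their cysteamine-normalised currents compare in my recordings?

I'll start from the Hill equation. At 10 mM, 3-aminopropanol gives 100/(100 + 25), or 0.80 of maximum, and ethanolamine gives 100/(100 + 900), or 0.10. If my recordings ended up misrepresenting that, despite steady cysteamine brackets, what would I have missed?

The likeliest culprit would be a current that the amino alcohols evoke independently of ELIC, which the brackets couldn't reveal. Neutral amine can enter an oocyte and alkalinise it, and the added salt changes the bath slightly. But with pKa values around 9.5 to 10, only tens of micromolar are uncharged at pH 7. Ethanolamine's true response should be several hundred nanoamps, so I'd need an artefact of similar size to halve the ratio. My rough expectation is tens of nanoamps at most, which an uninjected oocyte would readily confirm.

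I also have no divalent cations in the bath, which can open endogenous hemichannels and make oocytes leaky. That would show in my holding current, however, and a steady leak subtracts out. It could cost me some cells, but is unlikely to distort the comparison in those with stable baselines.

I therefore expect 3-aminopropanol to give about eight times the normalised peak current of ethanolamine. Since 2 mM cysteamine is nearly saturating, the values should be roughly 0.8 and 0.1 if its maximum matches theirs. If it doesn't, both scale together and the eightfold ratio remains, reflecting different potency despite equal efficacy.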